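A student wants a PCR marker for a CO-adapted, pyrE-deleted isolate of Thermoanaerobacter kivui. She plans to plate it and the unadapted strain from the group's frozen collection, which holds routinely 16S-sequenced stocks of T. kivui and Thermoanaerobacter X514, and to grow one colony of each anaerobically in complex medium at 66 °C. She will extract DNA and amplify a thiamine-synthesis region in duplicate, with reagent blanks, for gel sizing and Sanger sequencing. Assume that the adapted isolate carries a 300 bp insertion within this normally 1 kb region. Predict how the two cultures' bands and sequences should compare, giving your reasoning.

Primers flanking the insertion will copy the normal region plus the added DNA, giving 1.0 + 0.3 = 1.3 kb. Both lengths amplify readily and separate well on a 1% agarose gel.

One concern is that X514, another thermophilic anaerobe in the collection, could supply the template instead. To mislead, it would have to form the picked colony or make up a substantial part of the culture, and also amplify with these primers. Routine 16S checks and single-colony isolation make that unlikely, and nothing suggests a mix-up. Reagent blanks would not reveal a contaminated culture, but sequencing should, since X514 would be expected to differ throughout the flanks. The pyrE deletion imposes a uracil requirement, but complex medium containing yeast extract should meet it.

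The adapted isolate should therefore give one band at about 1.3 kb and the unadapted strain one at about 1.0 kb, with matching duplicates and empty blanks. Sanger reads from both ends should show essentially identical T. kivui flanks, interrupted in the adapted isolate by an extra 300 bp. The marker will distinguish these strains, although it does not show that the insertion causes CO adaptation.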